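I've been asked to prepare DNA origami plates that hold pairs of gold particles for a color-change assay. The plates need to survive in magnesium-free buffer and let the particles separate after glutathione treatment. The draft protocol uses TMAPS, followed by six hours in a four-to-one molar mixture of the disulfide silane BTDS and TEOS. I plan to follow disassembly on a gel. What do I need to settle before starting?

I can't infer degradability from that ratio. On origami crystals, even five BTDS per TEOS produces a coating that glutathione won't dissolve. If the reason is that TEOS reacts faster and leaves little BTDS in the shell, my plates could suffer too. Still, plates are a different structure, and blends behave differently from one lab to the next, so I need a direct comparison.

My reference will keep the primer and contain no TEOS. I'll take 50 µL of plates at 50 nM, add TMAPS at sixfold molar excess over nucleobases, then undiluted BTDS at 125-fold, and rotate for four days. The six-hour step has to go, since a few hours in BTDS leaves individual origami unprotected. The mixture will get the same dose and time.

I'll split both preparations, incubate for three hours with or without fresh 10 mM glutathione, wash, and allow three hours in magnesium-free Tris-acetate-EDTA. Bare plates go on the same gel. A usable coating loses its intact band only after glutathione.

I'll book four days on the rotator and make BTDS alone my default.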